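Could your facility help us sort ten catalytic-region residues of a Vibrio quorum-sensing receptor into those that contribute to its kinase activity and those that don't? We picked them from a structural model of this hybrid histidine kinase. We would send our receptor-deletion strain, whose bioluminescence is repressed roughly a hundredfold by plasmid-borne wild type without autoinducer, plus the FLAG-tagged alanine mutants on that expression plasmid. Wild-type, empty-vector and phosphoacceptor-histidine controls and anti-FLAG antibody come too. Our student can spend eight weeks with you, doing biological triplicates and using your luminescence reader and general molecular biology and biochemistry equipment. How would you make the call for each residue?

The reader counts photons, several steps away from the chemistry of interest. The receptor autophosphorylates, phosphate passes through its receiver domain and the relay to LuxO, and small RNAs then suppress the activator of luminescence. To call a residue dispensable because its mutant stays dark, I would need light output to change whenever kinase activity falls appreciably.

Nothing supplied establishes that. The receptor is expressed from a plasmid, and the downstream circuit can saturate. A mutant retaining a small fraction of normal activity might still phosphorylate enough LuxO to repress fully. The hundredfold range sounds reassuring, but wild type, empty vector and the histidine mutant define only its ends. Triplicates would make a saturated measurement precise without making it informative.

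Bright mutants are ambiguous too. An anti-FLAG blot can expose poor expression, but receptors of this kind also act as phosphatases, so light could reflect a shifted balance between the two activities. Lowering expression might reveal hidden defects, yet would leave that ambiguity intact. With only ten mutants, eight weeks and biochemistry equipment, measuring phosphorylation directly seems feasible.

I would have the student express and purify the cytoplasmic portion of each protein, with the receiver aspartate substituted throughout so that phosphate is not passed on and hydrolysed. Wild type and the histidine mutant go first, to establish the assay, switching to full-length receptor in membranes if the fragment is inactive. Autophosphorylation can be followed with ATPγS and thiophosphate immunodetection, or radiolabelled ATP where permitted. Early time points from three independent preparations would give initial rates, normalized to the amount of soluble, intact receptor.

The call for all ten residues would rest on those rates, with luminescence reported alongside as the cellular consequence. A reproducibly reduced rate marks a contributing residue even if its strain remains dark. A rate close to wild type, with tight uncertainty, marks one as dispensable for autophosphorylation under these conditions, while a degraded or aggregated protein stays unclassified.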